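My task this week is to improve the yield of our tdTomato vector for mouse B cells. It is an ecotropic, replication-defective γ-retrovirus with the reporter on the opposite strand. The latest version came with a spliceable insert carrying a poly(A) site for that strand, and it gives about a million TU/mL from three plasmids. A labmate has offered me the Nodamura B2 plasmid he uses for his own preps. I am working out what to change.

I will stay with three plasmids. Early termination inside the insert keeps the two strands from forming duplex RNA, which removes the reason for B2. Adding it now would probably lose me particles. That expectation rests on little evidence, so any reconsideration needs at least three DNA-balanced pairs of preps, with and without it.

My yield is already reasonable. For persistently weak batches, I would investigate missplicing from sites flanking the packaging signal or, under a VSV-G envelope, producers taking up their own insert-free particles and making duplexes again.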